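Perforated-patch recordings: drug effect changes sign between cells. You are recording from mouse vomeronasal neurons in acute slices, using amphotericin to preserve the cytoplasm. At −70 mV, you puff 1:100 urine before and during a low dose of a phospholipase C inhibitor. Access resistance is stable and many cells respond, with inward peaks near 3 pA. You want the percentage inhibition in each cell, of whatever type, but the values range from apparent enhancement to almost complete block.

**Likely cause:** The response is too small to divide. A 20% block of 3 pA is 0.6 pA, comparable to recording noise. Holding at −100 mV adds only about 10 pA.

**Remedy:** Replace urine with 10 nM 17β-estradiol 3,17-disulfate (E1050), diluted that day from DMSO stock, with vehicle matched throughout. Plan around 500 pA in responsive neurons at −70 mV, which makes the same block about 100 pA.

Search the apical layer with focal 5 s pulses. Responders range from under one in a hundred to about one in ten, so locating them by calcium imaging may save you long waits for perforation.

Repeat vehicle pulses to establish recovery time, rundown and the coefficient of variation (CV). Choose n pulses per condition so that CV × √(2/n) stays below 0.07. Calculate 1 − I(drug)/I(control) within each cell, and check washout.

**Verify:** The expected amplitude rests on limited whole-cell data from mice deficient in the type 3 InsP3 receptor. Confirm it in your own animals under perforated patch, watching for series resistance error.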